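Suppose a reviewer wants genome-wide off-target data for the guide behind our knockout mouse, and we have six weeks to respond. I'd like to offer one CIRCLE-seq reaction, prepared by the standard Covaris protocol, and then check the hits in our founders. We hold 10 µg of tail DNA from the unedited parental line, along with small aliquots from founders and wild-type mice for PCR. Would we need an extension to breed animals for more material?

Your stock should cover it if you replace sonication with KAPA HyperPlus enzymatic fragmentation. Making the necessary 250 ng of circles takes as little as about 3.5 µg of tail DNA that way. The Covaris protocol asks for 25 µg and can still underdeliver.

1. Working with DNA in EDTA-free buffer, use a brief time course to reach a mean size of 300 bp.
2. Take 3.5 µg through fragmentation, end repair, A-tailing and uracil-containing stem-loop adapter ligation. Add lambda exonuclease and exonuclease I, then USER and T4 polynucleotide kinase.
3. Circularize at 5 ng/µL using T4 DNA ligase, and finish with Plasmid-Safe DNase.
4. Quantify the product. Below 250 ng, check sizing and ligation, then repeat with an input of 250 ng divided by the fraction recovered.
5. Cut 250 ng with SpCas9 and guide, each at 90 nM, in 100 µL of 1× NEB buffer 3. A-tail, add the hairpin adapter, USER-treat, amplify and collect about 2 million 150 bp paired-end reads.

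Send the reviewer the candidate list together with amplicon results from founders and wild-type controls, using over 2,000 reads per site and allowing for up to about 0.2% background indels.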